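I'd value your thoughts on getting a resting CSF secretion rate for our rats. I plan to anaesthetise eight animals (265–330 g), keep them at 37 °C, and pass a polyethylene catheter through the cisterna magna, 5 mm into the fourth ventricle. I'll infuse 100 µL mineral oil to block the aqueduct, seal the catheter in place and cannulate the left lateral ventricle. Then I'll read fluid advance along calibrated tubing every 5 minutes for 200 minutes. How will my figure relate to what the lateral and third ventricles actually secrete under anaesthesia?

The expected flow is comfortably measurable. At roughly 0.5–1.5 µL/min, you would collect 100–300 µL over 200 minutes. In tubing of 0.5 mm bore, that means about 13–38 mm per reading and 0.5–1.5 m overall, so allow enough length.

I would first consider whether CSF could escape past the oil. Losing 0.1–0.2 µL/min would matter, but the fourth ventricle holds only around 10 µL, so your 100 µL fills it generously with a viscous, immiscible plug backed by a sealed catheter. Pushing your flow through a metre of that tubing takes only about a millimetre of water pressure. With the outlet level with the head, CSF has a much easier route through the cannula than around the plug. Appreciable leakage should be an occasional surgical failure, and the low pressure also limits absorption across the ventricular walls.

That generous oil volume could also displace fluid. Much of the excess should leave through the lateral apertures into the subarachnoid space, although some could travel forward. The upstream ventricles hold only a few tens of microlitres, so displacement could distort the early readings but could not sustain the whole collection.

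Your steady rate should therefore be a good approximation of net fluid production in the lateral and third ventricles under that anaesthetic, including any contribution from surrounding tissue. Keep the tubing horizontal, take the slope after flow settles, perhaps 20–30 minutes in, and confirm the oil's position at the end. I would not apply a correction for leakage.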